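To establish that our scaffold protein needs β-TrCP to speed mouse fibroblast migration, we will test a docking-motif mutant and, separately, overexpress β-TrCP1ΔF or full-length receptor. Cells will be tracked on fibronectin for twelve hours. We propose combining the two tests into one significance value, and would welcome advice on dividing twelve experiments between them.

These tests have a common target, the docking site. Erasing a site and blocking it can both remove partners other than the intended one, and replication cannot average away a shared bias.

If another protein uses the scaffold's motif to promote migration, both mutant and ΔF could slow the cells, even with full-length receptor inert. Pooling would make you more confident of the wrong mechanism. That is only a possibility here, and the precedent, HIV-1 Vpu, gives different results in different labs, so check it directly.

Report these tests separately, as evidence of motif dependence. Move most of the twelve experiments to cells lacking both β-TrCP paralogs, with parental and add-back lines alongside. Activity surviving siRNA would be inconclusive. In each line, measure speed with wild-type and mutant scaffold relative to no scaffold. Your primary analysis should ask whether the wild-type advantage disappears on knockout and reappears with the receptor.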